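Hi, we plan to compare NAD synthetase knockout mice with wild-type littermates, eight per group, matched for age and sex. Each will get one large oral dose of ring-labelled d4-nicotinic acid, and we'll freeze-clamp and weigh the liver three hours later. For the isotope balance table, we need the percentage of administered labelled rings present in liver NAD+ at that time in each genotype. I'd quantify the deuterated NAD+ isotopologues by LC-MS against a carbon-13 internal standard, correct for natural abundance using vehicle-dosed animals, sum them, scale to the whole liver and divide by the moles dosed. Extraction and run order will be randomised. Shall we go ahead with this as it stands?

Some of the dose will be excreted, metabolised by gut bacteria or taken up by other tissues, and in the knockouts much may stall as nicotinic acid adenine dinucleotide (NAAD). Some will also pass into NADH, NADP or nicotinamide. None of this biases your figure, because you want the share of administered rings present in liver NAD+ at three hours, whatever route they took.

The label itself changes along the way. Redox cycling adds and removes hydrogen at ring position 4, so the deuterium there can be lost, turning d4-NAD+ into d3-NAD+. Measuring d4 alone would undercount, but the other three deuteriums stay put and your sum counts each ring once in either form. The released deuterium is diluted into very large metabolite and water pools, so relabelling of other NAD+ should be negligible. Vehicle animals cover natural abundance.

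After collection, freeze-clamping limits degradation and redox shifts, while the carbon-13 standard, added at extraction as usual, corrects for recovery and ion suppression. Accumulated NAAD could interfere because it is only one mass unit heavier than NAD+. However, it does not undergo redox cycling, so its labelled form should sit mainly at M+5, above your d3 and d4 signals. That could coincide with a carbon-13 standard carrying five labels, but routine NAD metabolite chromatography separates the two compounds.

Finally, weighing each liver accounts for genotype differences in organ size, and each labelled NAD+ contains one dosed ring, so the molar ratio is the quantity your table needs. I see no material risk of bias in that calculation. Go ahead as planned.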